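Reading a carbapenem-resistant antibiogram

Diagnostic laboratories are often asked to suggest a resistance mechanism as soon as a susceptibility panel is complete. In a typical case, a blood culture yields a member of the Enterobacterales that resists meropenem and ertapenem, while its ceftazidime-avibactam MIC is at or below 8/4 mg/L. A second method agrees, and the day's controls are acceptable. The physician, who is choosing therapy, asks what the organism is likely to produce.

Answering "a serine enzyme only" would misclassify some metallo-β-lactamase (MBL) producers. Avibactam leaves MBLs uninhibited, yet automated panels and microdilution broth may both hold only about 0.02 mM zinc, apparently insufficient for certain producers to express resistance. Routine controls do not detect this. Depending on the population, the share of gene carriers that appear susceptible may be negligible or approach a quarter.

Name KPC, OXA-48-like enzymes, and ESBL or AmpC with porin loss as the leading possibilities, and record MBLs as "less likely, not excluded". Above all, obtain a lateral flow or PCR result covering NDM, VIM and IMP before ceftazidime-avibactam is given, whatever the species. A positive result warrants a call to the physician, because the MIC is then unreliable and the clinical response uncertain.

When these assays are unavailable or conflict with the phenotype, perform the EDTA-modified carbapenem inactivation method. In a carbapenemase-positive isolate, a meropenem zone at least 5 mm wider with EDTA indicates an MBL, although an accompanying serine carbapenemase may mask the difference. Consider zinc only once activity is established, since a truncated gene can also give a positive PCR in a susceptible organism.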